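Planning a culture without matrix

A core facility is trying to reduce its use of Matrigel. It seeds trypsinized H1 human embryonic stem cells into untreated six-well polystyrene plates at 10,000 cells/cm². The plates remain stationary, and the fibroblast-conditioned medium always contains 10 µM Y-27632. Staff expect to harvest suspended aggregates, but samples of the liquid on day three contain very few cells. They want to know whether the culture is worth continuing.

Examine the well bottoms before discarding anything. Under these conditions, most cells attach and grow separately, so counts from the liquid miss them. Y-27632 blocks ROCK, lowering the myosin II activity that maintains junctions. It also permits attachment by a mechanism that remains unresolved.

Surface and medium jointly decide the outcome. At the same dose, cells in mTeSR fail to attach to untreated plastic, while cells in conditioned medium on Matrigel remain in colonies.

Look for compact cells with large nuclei. Keep the medium and inhibitor unchanged, and passage every 3–4 days to limit clustering. To measure dispersal, stain for Oct3/4 and E-cadherin. Divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by all Oct3/4-positive cells. Score 50–100 cells in at least five areas, in three independent experiments, alongside colony controls.

Scattered cells can still self-renew, although the evidence comes from a single laboratory. Verify Nanog expression, three-germ-layer potential, karyotype, and the return of colonies on Matrigel without inhibitor before adopting the culture routinely.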